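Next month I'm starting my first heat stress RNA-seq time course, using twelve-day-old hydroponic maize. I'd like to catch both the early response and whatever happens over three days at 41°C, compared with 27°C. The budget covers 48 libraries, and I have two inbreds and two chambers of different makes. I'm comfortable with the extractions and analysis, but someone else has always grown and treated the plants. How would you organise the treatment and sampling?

I'd use two inbreds, two temperatures, four times (1, 6, 25 and 73 hours) and three independent runs, swapping the hot chamber between runs and including run in your model. If chamber effects worry you most, four runs with three times balances the swap.

Start heating two hours after lights-on, so three harvests share a clock time. Put both inbreds in every tub, and pool the same leaf from three fresh plants per library, freezing immediately and harvesting controls alongside.

Match light at canopy height and keep vapour pressure deficits similar, roughly 55% humidity at 27°C and 80% at 41°C. Hot air can dry shoots even with submerged roots, adding a dehydration response to your data. Aerate, top up daily and log solution temperature.

Rehearse once with your usual grower, checking leaf water content and raising humidity if it falls. If plants are still dying by day three, use 35°C nights.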